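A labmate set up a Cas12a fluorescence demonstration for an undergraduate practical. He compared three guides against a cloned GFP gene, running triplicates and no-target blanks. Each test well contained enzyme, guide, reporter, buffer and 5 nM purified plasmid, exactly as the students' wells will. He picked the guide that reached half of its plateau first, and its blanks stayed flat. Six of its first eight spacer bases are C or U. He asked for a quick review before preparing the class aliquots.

His choice is sound. A pyrimidine-rich seed would deserve attention if the enzyme had to find its target amid a large excess of unrelated DNA, as in an unamplified genomic extract. There, pauses at sites with a PAM and matching seed slow some guides much more than others, and purine-rich, low-GC seeds usually cope best.

Here the only double-stranded sample DNA is the purified plasmid, and every molecule carries the target. Its few kilobases of other sequence offer very little distraction and were already present during his comparison. The speed he measured is therefore the speed that matters for the class. Reranking by seed composition or adding genomic DNA would answer a question that this practical does not pose.

He should finish in the usual way, by checking that the replicates agree and that the blank-subtracted signal becomes clear within the class period. He can then aliquot the chosen guide, test one thawed aliquot on the teaching instrument, and give each group a no-target well.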